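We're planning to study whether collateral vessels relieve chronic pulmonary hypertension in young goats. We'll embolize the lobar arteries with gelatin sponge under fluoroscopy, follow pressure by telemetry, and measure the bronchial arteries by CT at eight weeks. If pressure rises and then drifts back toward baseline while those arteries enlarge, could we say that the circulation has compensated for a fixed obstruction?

Your interpretation needs the obstruction to stay constant, yet you are building it from a resorbable material. Whenever an imposed load can disappear unobserved, its disappearance looks just like adaptation by the animal.

Vessels closed with gelatin sponge commonly reopen within weeks. I don't know the rate in goat lung, but dissolving clot undermines pig models in this way. You could end up crediting collaterals for a fall caused by reopened lobar arteries.

I would try a plug that lasts. In pigs of 25–30 kg, long silk suffices with no carrier or drug, probably because it tangles in the large arteries. Each session uses 15–30 strands of size 0, cut to 15 cm and flushed one by one with saline. Three weekly sessions, left, right and left, with the right cranial lobe spared, give a mean near 50 mmHg four weeks on. That evidence is from one center and may not transfer, so run a small goat pilot, watching pressure and output for acute right heart failure. Repeat pulmonary angiography at four and eight weeks, and consider compensation only if the same arteries remain shut.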